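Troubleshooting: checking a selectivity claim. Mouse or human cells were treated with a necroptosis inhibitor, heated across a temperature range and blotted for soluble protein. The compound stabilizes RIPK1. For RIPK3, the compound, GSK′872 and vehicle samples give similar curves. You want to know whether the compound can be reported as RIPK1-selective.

Reporting selectivity now could mislabel a dual inhibitor. GSK′872 binds RIPK3 without detectably shifting the endogenous protein, so this experiment lacks a working RIPK3 control. Switch to the recombinant kinase domain from your species. Run a SYPRO Orange melt, diluting your compound threefold from 30 µM beside 30 µM GSK′872. Then run an ADP-detection kinase assay, with 1 µM GSK′872 defining full inhibition. If the reference responds in both and your compound in neither, the RIPK3 kinase domain is probably not a target. Next time, start with these assays.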